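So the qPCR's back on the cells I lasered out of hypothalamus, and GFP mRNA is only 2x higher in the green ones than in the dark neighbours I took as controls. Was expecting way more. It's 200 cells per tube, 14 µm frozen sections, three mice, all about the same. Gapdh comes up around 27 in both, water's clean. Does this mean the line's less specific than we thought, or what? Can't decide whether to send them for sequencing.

I'd hold off sequencing, but I wouldn't blame the line yet. My first suspect is genomic DNA. GFP usually has no intron to span, and dark cells carry the transgene too, often in many copies, which flattens the difference. Clean water doesn't exclude that. Run no-RT controls on leftover RNA. If they come within about five cycles of your samples, treat with DNase and repeat.

Next is mixed capture. A 14 µm section includes pieces of overlying cells, and immediate neighbours can carry green cells' cytoplasm and processes. If the tissue was frozen unfixed, soluble GFP also leaks, so some green cells may be bystanders and some dark ones true expressers. Cut at 8 to 10 µm and take controls several cell diameters away. If outlines look blurred, limit leakage by embedding tissue fresh, barely warming sections onto precooled slides and keeping them frozen until rapid ethanol and xylene dehydration. Retention varies, so check for distinct somata. Failing that, fix lightly before freezing and use an FFPE extraction kit.

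On your existing cDNA, test the endogenous gene your line reports, with intron-spanning primers. Strong enrichment means the capture worked and the GFP assay is misleading you, so go ahead and sequence if RNA quality is adequate. If that is also only twofold, suspect the capture or the line. Tissue from a nonexpressing region will give you the true GFP baseline.

If cleaner captures don't help, RNAscope for GFP and the endogenous transcript will settle specificity. If the line passes, sort dissociated cells instead.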